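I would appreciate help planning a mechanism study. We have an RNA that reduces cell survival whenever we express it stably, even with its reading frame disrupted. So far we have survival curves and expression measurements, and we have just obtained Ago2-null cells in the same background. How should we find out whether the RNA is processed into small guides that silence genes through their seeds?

Above all, build positive controls that are expressed the way your RNA is. Use two or more established seed-acting shRNAs plus a scrambled hairpin, keeping vectors, selection and timing comparable. Run everything in parental and null cells, confirm expression, and score each construct against its negative control in the same genotype.

A transfected siRNA cannot do this job. Its seed effect can disappear without Ago2 while expressed shRNAs carry on, so you could dismiss RNAi in cells that still perform it. The evidence is thin and labs disagree, so include an siRNA to see whether your cells show this split.

Look at the shRNAs first. If Ago2 loss rescues them while your RNA still reduces survival, that counts against RNAi. If they remain active along with your RNA, you can say only that Ago2 is dispensable here. RNAi would be neither excluded nor demonstrated.

In that event, knock out Ago1 and Ago3 as well, since seed repression does not need Ago2's slicing. Rerun the controls and measure Ago4, which may increase. Do not assume that these cells lack RNAi. The same goes for Drosha or Dicer knockouts, where fragments can still load and seed effects can strengthen, probably through reduced miRNA competition.

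Next, try a second cell line, where Ago2 may matter more.

Finally, pull down all four Argonautes with the TNRC6-derived T6B peptide from expressing and empty-vector cells, and sequence the bound small RNAs. Calculate the fraction of all reads that come from your transcript and are 18–25 nucleotides long. Take positions 2–7 as their seeds, and test the abundant species as siRNAs. If you have seed-toxicity scores, also compare the endogenous RNAs that rise and fall, treating any pattern as correlative.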